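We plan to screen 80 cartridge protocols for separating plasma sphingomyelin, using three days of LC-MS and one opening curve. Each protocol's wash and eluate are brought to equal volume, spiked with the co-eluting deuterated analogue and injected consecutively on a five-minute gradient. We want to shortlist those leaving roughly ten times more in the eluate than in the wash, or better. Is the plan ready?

The fractions may suppress ionisation differently, but the co-eluting standard experiences that suppression too. A subtler issue is that one conversion factor serves for days. Whenever a signal shifts relative to its reference, measurements made far apart acquire false differences. Sphingolipid calibration slopes can do this despite deuterated standards, so that a 20% steeper slope makes late samples read 20% high. Comparing concentrations across days would call for a curve on each plate.

To mislead, however, the shift must be appreciable between the measurements being compared. Here they are five minutes apart. Drift accumulated since calibration multiplies both by nearly the same factor, which cancels, and any small remainder cannot imitate a tenfold contrast.

The plan is ready. Run the pairs consecutively, use the opening curve, and shortlist protocols by their eluate-to-wash ratios.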